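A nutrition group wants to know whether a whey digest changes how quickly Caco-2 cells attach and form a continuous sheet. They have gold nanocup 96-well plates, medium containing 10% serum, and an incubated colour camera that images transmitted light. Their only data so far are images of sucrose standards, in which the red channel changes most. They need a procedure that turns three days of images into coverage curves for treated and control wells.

Start with the physics. Transmission changes with refractive index in a thin layer next to the gold. Roughly, then, signal is proportional to cell number multiplied by the area each cell holds close to the surface.

Contact per cell depends on adhesion, which is modest on bare gold even with serum. Positively charged polyethyleneimine (PEI) attracts negatively charged cells and helps them spread. For Caco-2, expect more signal from it than from bare gold, poly-L-lysine or collagen IV. Cell number is the other factor: 5,000–10,000 per well leaves room for growth but gives patchy signals, whereas 20,000 gives a stable one. The procedure follows.

1. Incubate 50 µL of sterile 100 µg/mL PEI per well, including blanks, for two hours at 37°C.
2. Remove toxic free polymer with two sterile water washes.
3. Equilibrate with warm medium, with or without digest, and record a cell-free baseline. This comes after coating because both film and medium alter refractive index.
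4. Exchange for 100 µL of matching medium holding 20,000 cells, scaled if your well area differs.
5. Image every 15 minutes for 72 hours.
6. In the red channel, calculate corrected intensity = pixel intensity − mean cell-free background for each frame. Plot covered area and amplitude.

The curves should level off near 72 hours. Verify full coverage from the images or with crystal violet, and confirm that coated blanks stay flat. Coverage does not establish tight junctions.

PEI might bind charged digest peptides or mask their effect on attachment, so run some uncoated or collagen-coated wells too. These settings rest on one cell line and platform, other labs report mixed results, and 20,000 may not be optimal. On your plates, compare coatings, vary cell number and titrate PEI across 0–1,000 µg/mL, keeping the lowest concentration that saturates the signal with consistent replicates and healthy cells.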